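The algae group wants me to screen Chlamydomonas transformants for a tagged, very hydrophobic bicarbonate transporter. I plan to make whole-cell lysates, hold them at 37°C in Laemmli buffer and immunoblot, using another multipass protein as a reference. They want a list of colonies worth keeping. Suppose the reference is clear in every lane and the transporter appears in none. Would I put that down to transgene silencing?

Silencing is plausible, but that blot would not establish it, because my reference only reports on its own behaviour. In Plasmodium lysates, a very hydrophobic protein can be lost from view after 37°C and detected after room-temperature incubation, while other multipass proteins blot normally. The evidence amounts to one protein handled at the bench, with no head-to-head test. For algae, I should regard temperature as an open possibility.

I'll therefore take a few blank transformants and the untagged parent, lyse them afresh with protease inhibitors, and use DNase I to thin the samples. After adding an equal volume of 2X Laemmli buffer, I'll split each between the bench and 37°C for 45 minutes. Equal amounts will go on one gel. I need to look for weak bands, including some way below the calculated size.

If temperature is the trouble, I expect a tag-specific band that repeatedly favours the bench half, and I'll rescreen the collection that way. If both halves are blank, I'll turn to transfer, the construct and immunofluorescence. I'll ask the group to keep every colony until this comparison is finished.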